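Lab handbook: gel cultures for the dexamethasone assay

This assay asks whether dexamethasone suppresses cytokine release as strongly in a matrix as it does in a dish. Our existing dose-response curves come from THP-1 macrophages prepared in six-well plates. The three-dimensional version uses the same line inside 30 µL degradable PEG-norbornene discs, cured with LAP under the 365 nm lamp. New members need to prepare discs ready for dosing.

LAP curing exposes cells to radicals, which macrophages may tolerate worse than monocytes.

1. Encapsulate untreated suspension monocytes, because macrophages lifted from plates can survive casting poorly.
2. Give the discs 200 nM PMA for 72 hours, so differentiation happens after curing.
3. Wash at least twice before dosing to reduce leftover PMA.
4. Confirm CD11b and CD68, and check viability on days 1, 3, and 7, since cell death can mimic suppression.
5. Compare both orders once yourself, because evidence is narrow and other labs' findings are mixed.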